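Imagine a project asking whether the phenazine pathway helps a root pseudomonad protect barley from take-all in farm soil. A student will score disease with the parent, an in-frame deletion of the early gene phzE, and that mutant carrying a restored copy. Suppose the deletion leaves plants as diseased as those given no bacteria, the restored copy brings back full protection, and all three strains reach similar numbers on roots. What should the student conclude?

Question 1. When is an early deletion too weak a basis for judging a metabolite?

It falls short when the phenotype persists somewhere that might provide a pathway intermediate. The later enzymes remain and could still make the product. Feeding the intermediate in culture and testing a late deletion in that environment are then needed before the metabolite is dismissed.

Question 2. Does that concern apply to these barley plants?

It does not, because protection disappears in the soil itself. Whatever intermediates the soil may hold, they are not masking the loss of phzE. There is no unchanged phenotype to explain, so a late deletion is unnecessary for implicating the pathway.

Question 3. How should the student analyze and report the outcome?

The student should compare disease scores across replicate pots and present root populations beside them. Recovery with the restored gene ties the defect to phzE rather than to a second mutation, and similar populations argue against poor colonization. The student should report that the phenazine pathway is needed for this strain's protection in this soil.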